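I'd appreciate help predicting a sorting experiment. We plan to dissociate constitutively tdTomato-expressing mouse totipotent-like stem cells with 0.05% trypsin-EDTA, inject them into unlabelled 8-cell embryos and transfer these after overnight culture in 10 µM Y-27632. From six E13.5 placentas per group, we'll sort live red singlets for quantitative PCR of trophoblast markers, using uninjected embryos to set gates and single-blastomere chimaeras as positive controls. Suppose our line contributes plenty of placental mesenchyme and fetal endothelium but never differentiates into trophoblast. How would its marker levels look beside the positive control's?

Because tdTomato is constitutive, the sort collects donor descendants whatever their fate, and the PCR reports their average expression. A single 8-cell blastomere can contribute to both trophectoderm and inner cell mass, so the positive control's red fraction should generally contain trophoblast along with mesenchyme and endothelium. Your line's red fraction would contain only the latter two, which come from the epiblast by way of extraembryonic mesoderm.

Fusion with host trophoblast could in principle produce a red cell carrying trophoblast transcripts. To bring your sample near the control, though, such hybrids would have to make up a share of sorted cells comparable to the control's true trophoblast share. The routine fusion in the placenta occurs between trophoblast cells as they form the labyrinth's syncytial layers, and mesenchyme and endothelium do not normally join in. Spontaneous fusion across lineages is rare, and large syncytia are mostly lost during filtering and singlet gating. With plenty of red mesenchyme and endothelium in the tube, an occasional hybrid would barely move the average.

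PCR is sensitive enough to pick up a little RNA from debris or the odd missorted host cell, so late amplification would be unsurprising. As a rough illustration, 1% stray trophoblast against 30% true trophoblast in the control would still leave a thirtyfold difference, or about five cycles. The controls will also vary, since individual blastomeres contribute unevenly, but six placentas should reveal a gap of that size.

Your line's red cells should therefore show trophoblast markers such as Tfap2c, Krt7, Tpbpa and Prl3b1 at or near background, far below the positive control, despite their substantial contribution to the placenta.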